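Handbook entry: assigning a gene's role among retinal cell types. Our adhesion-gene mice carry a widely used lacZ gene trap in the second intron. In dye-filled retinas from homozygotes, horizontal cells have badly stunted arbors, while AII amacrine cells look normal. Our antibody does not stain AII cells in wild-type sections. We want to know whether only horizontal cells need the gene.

1. For AII cells, write "no defect was detected with this allele." Splicing around a trap can leave enough protein to spare one cell type while another fails badly.
2. Obtain a germline deletion and confirm protein loss by western blot, because testing necessity requires complete loss.
3. Measure both cell types in deletion, trap and wild-type mice, matching age and background. An AII defect in the deletion overturns the apparent selectivity.
4. Recheck AII expression across development with a tagged allele, imaging whole cells, because stained sections can miss dendritic protein.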